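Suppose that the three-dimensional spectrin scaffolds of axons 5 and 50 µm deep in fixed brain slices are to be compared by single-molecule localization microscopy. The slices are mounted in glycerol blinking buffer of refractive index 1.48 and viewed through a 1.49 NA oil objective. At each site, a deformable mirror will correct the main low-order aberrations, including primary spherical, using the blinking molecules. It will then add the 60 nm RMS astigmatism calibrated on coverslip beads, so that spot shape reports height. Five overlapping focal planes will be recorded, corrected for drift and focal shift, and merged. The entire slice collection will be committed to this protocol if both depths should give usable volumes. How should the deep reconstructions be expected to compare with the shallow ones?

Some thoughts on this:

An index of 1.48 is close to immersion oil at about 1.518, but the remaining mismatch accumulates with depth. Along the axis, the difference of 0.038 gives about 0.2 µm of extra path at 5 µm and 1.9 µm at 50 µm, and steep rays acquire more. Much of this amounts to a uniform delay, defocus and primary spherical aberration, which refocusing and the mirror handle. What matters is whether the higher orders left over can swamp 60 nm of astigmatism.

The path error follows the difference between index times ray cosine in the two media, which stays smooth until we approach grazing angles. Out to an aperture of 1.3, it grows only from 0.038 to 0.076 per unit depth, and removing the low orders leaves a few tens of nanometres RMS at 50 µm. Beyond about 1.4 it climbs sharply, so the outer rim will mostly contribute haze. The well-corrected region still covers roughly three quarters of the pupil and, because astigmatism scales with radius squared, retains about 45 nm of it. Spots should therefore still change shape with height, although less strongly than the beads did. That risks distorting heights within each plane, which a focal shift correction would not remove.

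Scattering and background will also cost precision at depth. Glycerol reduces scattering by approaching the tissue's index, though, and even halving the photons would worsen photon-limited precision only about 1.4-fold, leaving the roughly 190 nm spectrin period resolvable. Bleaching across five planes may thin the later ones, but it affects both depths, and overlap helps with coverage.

That reassurance is lateral, though, and merging needs reliable heights. Could we simply rescale them? Height error is the uncertainty in the width difference divided by its slope against height, so stretching a flattened curve stretches the noise too. Our 45 nm estimate is also optimistic, since it assumes that the mirror fits only the inner pupil and that rim light leaves the fitted widths alone.

This rough estimate cannot settle the severity, for which we must rely on limited experimental evidence. Even near index 1.48, spots tens of micrometres deep tend to become so round under a fixed preset that planes reconstruct as flattened slabs and will not join. Stronger astigmatism restores the slope.

We should expect good shallow volumes and probably unusable deep ones, so we should not commit as planned. We should increase astigmatism with depth, simulating the residual aberrations to find the amplitude that reproduces the coverslip curve. Before using the collection, we should verify on one deep site that known stage steps give matching height shifts after focal shift correction. The required amplitude will depend on our optics.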